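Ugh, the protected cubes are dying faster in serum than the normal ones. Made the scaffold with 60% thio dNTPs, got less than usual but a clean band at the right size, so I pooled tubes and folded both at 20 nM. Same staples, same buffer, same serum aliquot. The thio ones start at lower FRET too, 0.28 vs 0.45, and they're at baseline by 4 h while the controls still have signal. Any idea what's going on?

Most likely 60% thio is too much and the cubes never folded properly, so remake the scaffold at about 20%. Starting at 0.28 rather than 0.45 suggests they were already loose or incomplete. Folding fails well before PCR does, possibly because phosphorothioates weaken base pairing. The staples are still ordinary DNA, so an open structure is easy prey. A clean scaffold band only establishes length.

The next suspect is having less usable scaffold than you think. Leftover primers and nucleotides inflate A260, and double-stranded product won't fold normally. If your dyes are on staples, the unincorporated ones then drag the FRET down. Compare both scaffolds by gel intensity, repurify if needed, and remove free staples before measuring. Less likely is damage from pooling and cleanup, such as UV exposure during band cutting, which a denaturing gel can reveal as fragmentation.

First normalise each curve between its own starting value and a fully digested baseline, since a lower signal reaches the floor sooner even at the same rate. Then run both folds beside their bare scaffolds on 2% agarose with about 11 mM MgCl2, kept cold, and scan the dye channels before staining. A slow or smeared thio band means misfolding, while a sharp band with normal FRET points to free dye staples. Also incubate both for four hours at 37 °C in serum-free buffer with about 1 mM magnesium and physiological salt. If only the thio cubes fade, they're falling apart without nucleases.

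For 20%, use 160 µM normal and 40 µM α-thio-dNTP for each base. The best level may vary with design, so make 0 and 15% alongside, and fold with tenfold staple excess at 12, 16 and 20 mM magnesium on an overnight ramp down to 20 °C. Extra staples are unlikely to rescue the 60% batch. Only take forward batches whose gel band, starting FRET and, ideally, AFM images match the control. Expect partial protection, perhaps twice as many surviving ten hours.

If none outlasts the control, use ordinary scaffold coated with oligolysine-PEG at about one amine per phosphate. That protects the staples too, though you'll need to recheck the starting FRET.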